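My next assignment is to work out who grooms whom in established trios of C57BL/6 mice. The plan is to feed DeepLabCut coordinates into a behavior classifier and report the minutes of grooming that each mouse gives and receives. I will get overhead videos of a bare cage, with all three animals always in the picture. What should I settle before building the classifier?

The coordinates come first. Grooming puts look-alike mice against each other, which is where multi-animal DeepLabCut drops keypoints. My classifier could lose its inputs during the very bouts it should count.

I'll hand-label grooming and huddling clips, hold them out, and divide correctly tracked points by all true points. Dividing by predicted points would hide the gaps.

If omissions are the main error, the fixed trio allows another route. I'll track six points per mouse, fix swaps, and paint two of them onto the video in each animal's color. Then I'll build a single-animal EfficientNet_b0 project with parts like `cyan_nose` and `pink_nose`, labeling by marker and estimating covered parts. Training and prediction both use painted video, with about 200 frames added per round until held-out accuracy plateaus.

This recovers more correct points in version 2.2.3, though newer versions and new trios need checking. It sometimes misplaces more, and a stray nose could mimic grooming, so I'll count misplacements and wrong identities separately. The classifier gets the new coordinates if more are correct and those errors are tolerable.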